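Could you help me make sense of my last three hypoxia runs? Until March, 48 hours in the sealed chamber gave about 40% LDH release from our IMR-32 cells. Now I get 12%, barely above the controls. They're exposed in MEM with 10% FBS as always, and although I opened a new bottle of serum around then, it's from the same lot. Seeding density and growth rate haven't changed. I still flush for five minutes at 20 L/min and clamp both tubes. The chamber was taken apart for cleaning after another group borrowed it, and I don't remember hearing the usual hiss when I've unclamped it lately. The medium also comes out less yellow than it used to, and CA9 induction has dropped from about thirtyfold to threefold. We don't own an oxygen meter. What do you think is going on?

Your chamber has almost certainly been leaking since reassembly. The missing hiss suggests a failed seal, and weaker CA9 induction and less acidic medium both indicate more oxygen.

- Check first for a missing, twisted or nicked O-ring. Clean and reseat or replace it, then close the ring clamp evenly.
- Next, inspect the tubing, clamps and ports, replacing anything cracked or loose.

To locate the leak, clamp the outlet, gently push in air with a syringe and brush soapy water over the joints. If it holds pressure, check whether the gas cylinder was swapped.

Before resuming experiments, confirm that CA9 induction is back near thirtyfold. If it isn't, borrow another chamber or an oxygen meter. Repeat those three runs, since their oxygen level is unknown.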